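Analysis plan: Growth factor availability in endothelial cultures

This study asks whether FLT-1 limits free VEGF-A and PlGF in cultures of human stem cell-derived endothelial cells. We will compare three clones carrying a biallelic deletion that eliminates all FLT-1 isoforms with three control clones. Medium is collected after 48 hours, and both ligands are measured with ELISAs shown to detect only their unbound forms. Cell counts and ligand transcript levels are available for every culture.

An unchanged free-ligand level can mislead when a receptor is blocked with an antibody, because the antibody may release one ligand while leaving another bound. Here the receptor has been deleted, so no FLT-1 remains to retain either ligand. A displacement assay is unnecessary, and we will compare the genotypes directly.

We will read concentrations from each plate's standard curve, flag values outside the quantifiable range, and normalize to cell count. Replicate wells will be averaged within each clone, making the clone the unit of analysis. For each ligand, we will compare log-transformed values between genotypes and report the knockout-to-control ratio with its 95% confidence interval. Transcript levels will be shown alongside, since altered production could also change the concentration in the medium.

An increase without higher expression will support the view that FLT-1 restricts that ligand's availability. A ratio close to one with a narrow interval will be read as little net effect of FLT-1 on its free level under these conditions. A wide interval will be reported as imprecise.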